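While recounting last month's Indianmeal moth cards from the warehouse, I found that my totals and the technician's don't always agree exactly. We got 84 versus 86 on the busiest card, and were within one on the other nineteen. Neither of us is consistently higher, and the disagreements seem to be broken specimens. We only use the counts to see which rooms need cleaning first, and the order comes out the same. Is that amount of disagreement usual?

Yes, that is usual, and it is very good agreement for sticky cards. Two moths in about 85 is a little over 2%, and being within one on the other nineteen is about as close as two people get when some specimens are broken. Catches normally vary far more than that from week to week or with trap position.

Neither of you runs consistently high and the rooms come out in the same order, so the counts are good enough for setting cleaning priorities. Keep the original figures, and don't spend time reconciling them.

If you'd like a rule for future cards, agree to count a broken moth only when its thorax is present and to ignore loose wings. When two rooms are within a few moths of each other, treat them as tied and start with the one that has more spillage or more vulnerable stock.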